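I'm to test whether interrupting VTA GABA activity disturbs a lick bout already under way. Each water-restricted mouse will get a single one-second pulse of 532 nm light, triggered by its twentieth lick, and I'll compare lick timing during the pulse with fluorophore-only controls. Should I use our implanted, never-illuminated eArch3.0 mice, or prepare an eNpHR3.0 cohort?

I'm relying on a manipulation keeping its strength while I measure, and effects can wear thin when a challenge is extended or repeated. A rotating rod can stop revealing a mutant mouse's clumsiness after earlier sessions, possibly because the animal learns. In these neurons, eArch3.0 can slacken within a minute of continuous light, for unknown reasons, inviting a false negative. For a half-hour session I'd take eNpHR3.0 and, since labs' results conflict, check its persistence.

But that problem needs accumulated exposure, and my mice get one second, once. There is neither a long stretch of pumping nor an earlier trial, and Arch is effective for inhibition this brief. A new cohort would cost at least four weeks for endurance I won't use. I'll run the eArch3.0 mice and their controls as planned.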